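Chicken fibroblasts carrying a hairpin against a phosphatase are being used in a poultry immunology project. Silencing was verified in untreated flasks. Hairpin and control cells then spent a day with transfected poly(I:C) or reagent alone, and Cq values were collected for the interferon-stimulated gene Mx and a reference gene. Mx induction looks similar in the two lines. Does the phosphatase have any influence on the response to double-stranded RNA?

Silencing was measured in untreated cells, whereas the conclusion concerns cells after a day of stimulation. Those states need separate measurements, because a stimulus can restore a silenced transcript while leaving its control level unchanged.

If each PCR cycle doubles the product, starting abundance is proportional to 2^−Cq. Normalized abundance is therefore proportional to 2^−ΔCq, where ΔCq is phosphatase Cq minus reference Cq. Dividing hairpin by control gives

R = 2^−(ΔCq_hairpin − ΔCq_control).

The depletion available to affect Mx is 1 − R. As R approaches 1, and if protein follows, even a strong suppressor can yield matching responses. Nothing in the untreated R fixes the stimulated R, so run the phosphatase assay on all four harvested groups and calculate both.

The change in log2 R is a difference between ΔCq differences, so test it as the hairpin-by-stimulus interaction on ΔCq. Do likewise for Mx.

If depletion has collapsed, the null is inconclusive and a knockout is needed. Rebound rests on sparse mRNA evidence from another system, so only this measurement can establish it here.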